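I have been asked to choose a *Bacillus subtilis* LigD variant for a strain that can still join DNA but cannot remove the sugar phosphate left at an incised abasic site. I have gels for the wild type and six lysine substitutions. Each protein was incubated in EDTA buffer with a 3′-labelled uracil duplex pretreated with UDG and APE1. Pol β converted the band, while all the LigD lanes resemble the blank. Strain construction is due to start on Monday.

A hasty reading would call all six variants lyase-dead, and we could build a strain with no lyase defect at all. The wild type is negative too. UDG and APE1 leave a one-nucleotide gap, and this LigD detectably releases the 5′-deoxyribose phosphate (dRP) only once that gap is filled. Our buffer prevented filling, which Pol β does not need. I need new gels before choosing.

1. I will bypass synthesis, so that a polymerase defect cannot pass for a lyase defect. I will anneal two adjacent strands covering every template base, giving the downstream one a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone then produces a dangling dRP.
2. I will assay this without nucleotides, with and without 0.6 mM MnCl₂. The manganese lanes also report ligation.
3. I will repeat the gapped substrate with MnCl₂ and no excess EDTA, comparing no nucleotide, 10 µM templated dNTP and 10 µM templated NTP. The filling requirement rests on endpoint gels, so this checks it in our hands.
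4. Reactions will contain about 60 nM protein and 0.5–1 nM radiolabelled DNA. After 30 minutes at 30°C, I will add fresh NaBH₄ to 100 mM on ice and run 20% urea-PAGE.
5. I will calculate release as P/(P + remaining dRP), where P sums the 5′-phosphate, adenylated and ligated bands. Matched blanks will correct for spontaneous loss and uncut DNA.
6. I will check that unreduced ligated product survives alkali, which excludes sealing onto dRP. I will also trap the wild-type adduct with borohydride on the filled substrate and look for a shift after tag removal. A ligase-dead protein may retain lyase activity, so it cannot be my negative control.

A candidate must fail to release dRP where the wild type succeeds, yet still seal an ordinary nick.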